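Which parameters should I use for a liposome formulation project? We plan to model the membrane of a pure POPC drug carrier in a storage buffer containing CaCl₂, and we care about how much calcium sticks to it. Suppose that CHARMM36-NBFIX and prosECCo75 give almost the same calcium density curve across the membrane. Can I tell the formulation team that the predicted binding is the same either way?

No. On POPC, NBFIX binds far less calcium than prosECCo75 despite the resemblance between their density curves, so measure attachment directly.

In every frame, count the Ca²⁺ ions within 0.325 nm of any phosphate or carbonyl oxygen, taking each ion once. Average that count and divide by the number of lipids. Plot the result against the calcium concentration in the water far from the membrane, so that you compare the models at equal bulk concentration. Give the formulation team those bound ions per lipid at the concentration of their buffer.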